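When does a correction make a measurement worse? In one form of mass spectrometry, chlorine is detected through its reaction with lead-bearing ions. Phosphorus removes many of those ions but little chlorine signal, probably because the products remain reactive. Scaling to the surviving ions gives too much chlorine.

In leaves, the reductant DTT is used to define a peroxide sensor's floor. Where redox balance is altered, it can oxidise the sensor instead, probably by provoking peroxide production, and the raised floor understates oxidation. Both procedures rely on a fixed point that the experimental conditions displace.

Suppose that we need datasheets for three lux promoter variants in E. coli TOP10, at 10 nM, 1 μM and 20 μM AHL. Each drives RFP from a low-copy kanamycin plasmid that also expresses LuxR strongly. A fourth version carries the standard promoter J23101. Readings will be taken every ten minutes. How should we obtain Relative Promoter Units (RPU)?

Our fixed point is a living culture that can detect the inducer, and any displacement would pass into every reported value. J23101 corresponds to the lead ions or the sensor's floor, and activated LuxR to the phosphorus or DTT. Those cases err in opposite directions, so the sign must come from knowledge of this promoter. It falls, and all three variants would be overrated.

LuxR plus AHL can repress J23101 at all these doses, enough at the highest to inflate RPU about 4.5-fold. Grow the reference with its LuxR cassette and solvent only. From background-subtracted readings, calculate S = (dF/dt)/OD over exponential growth, and divide every variant's S, at every dose, by that reference's S. Reserve AHL-treated J23101 cultures for measuring the repression.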